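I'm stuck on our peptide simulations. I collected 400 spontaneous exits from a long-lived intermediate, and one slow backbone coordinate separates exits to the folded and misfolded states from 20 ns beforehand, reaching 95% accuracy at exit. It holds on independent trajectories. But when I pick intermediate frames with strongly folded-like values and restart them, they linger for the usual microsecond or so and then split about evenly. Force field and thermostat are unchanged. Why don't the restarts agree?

Both results are probably right. Your 95% is conditional on an exit being imminent, in the independent trajectories too. An arbitrary folded-like frame still waits about a microsecond, long enough for the coordinate to forget its value. It reports which route is favoured, while something else triggers escape.

- Measure its autocorrelation time within the intermediate. Tens of nanoseconds would explain both the even split and the 20 ns lead. To check, simulate matching dynamics with exits from either extreme, randomly gated at your observed rate, and rerun the classifier.
- Follow all folded-like frames forward in the original trajectories. They should match your restarts, with only early exits biased. If they don't, check restart preparation, especially re-solvation and equilibration.
- To find the trigger, compare pre-exit frames with non-exiting frames at matched coordinate values, looking at contacts, rotamers and hydration. Test candidates with 20 to 50 fresh-velocity shots per frame, about 50 ns each, scoring folded, misfolded and still intermediate separately.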